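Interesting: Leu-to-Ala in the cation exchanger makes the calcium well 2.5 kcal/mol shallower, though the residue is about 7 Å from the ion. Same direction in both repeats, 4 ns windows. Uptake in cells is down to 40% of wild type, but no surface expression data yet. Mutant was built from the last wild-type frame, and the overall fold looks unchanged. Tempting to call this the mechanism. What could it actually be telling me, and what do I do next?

My best bet is incomplete relaxation, so I wouldn't call it the mechanism yet. Leu-to-Ala leaves a cavity, and water entry and repacking can take far longer than 4 ns. If both repeats came from that one wild-type frame, they share its bias.

The effect could still be real. At 7 Å, leucine could brace a coordinating side chain or keep water out of the site without affecting the fold. Compare calcium coordination, carboxylate rotamers and nearby water counts in your existing windows. Include the rotamers of any residues that bind calcium through their backbone, since a side-chain flip may shift the carbonyl. Also compare profiles from the first and second halves, and check that both constructs are zeroed on a flat bulk plateau.

Next, equilibrate three independent copies of each construct for 100 to 200 ns, then seed fresh windows and run at least 20 ns each. A stable difference with the same local change each time would be persuasive, though its size will remain uncertain because standard force fields tend to overbind calcium. If a side chain at the site flips only rarely, compare the constructs with each rotamer restrained in turn. If convergence stays poor, try alchemical mutation with and without calcium bound.

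Meanwhile, do surface biotinylation, since reduced trafficking could explain the entire drop to 40%. Then measure uptake against calcium concentration, normalized to surface protein. Taken literally, 2.5 kcal/mol means roughly 60-fold weaker binding, so a raised Km would support your idea, although Km isn't Kd. A lower Vmax alone would point toward slower cycling.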